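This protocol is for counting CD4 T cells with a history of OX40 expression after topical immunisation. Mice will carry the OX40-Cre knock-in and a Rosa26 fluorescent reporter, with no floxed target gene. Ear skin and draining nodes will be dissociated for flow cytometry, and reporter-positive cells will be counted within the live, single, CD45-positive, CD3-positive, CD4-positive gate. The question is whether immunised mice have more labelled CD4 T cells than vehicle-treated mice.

OX40-Cre also recombines the Rosa26 reporter in healthy epidermis and hair follicles. That matters when whole-skin fluorescence is taken as a T cell signal, or when a floxed gene may be lost from keratinocytes and alter the skin. Here no gene is knocked out, and keratinocytes fall outside the CD45-positive T cell gate. The standard analysis is appropriate.

1. Breed with Cre from the mother, and check that blood B cells are not uniformly labelled. Germline recombination can occur through fathers and would label cells regardless of their OX40 history.

2. Assign mice of the same genotype to immunisation or vehicle, matched for age and sex. Both groups then share the same driver and reporter, leaving treatment as the difference.

3. Collect the same area of ear and the same nodes from every mouse, and process them in parallel. Variation in digestion changes cell recovery and can resemble a biological effect.

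4. Filter each suspension, block Fc receptors, and stain for viability, CD45, CD3 and CD4. Confirm that the digestion preserves CD4 staining, since some proteases remove the epitope. Add counting beads so that absolute numbers can be calculated.

5. Gate on live single cells, then on CD45, CD3 and CD4. This order removes debris, doublets and epithelial cells before the reporter is examined. Fluorescent events in the CD45-negative fraction of skin are expected and do not enter the count.

6. Set the reporter threshold using CD4 T cells from a Cre-negative reporter mouse, prepared from the same tissue. Skin and node samples can differ in background fluorescence.

7. Report both the labelled percentage and the absolute number for each mouse. Calculate the number as labelled events multiplied by beads added and divided by beads acquired, correcting for any fraction of the sample left unstained. The label is permanent, so it records past Cre activity in a cell or its ancestors.

Compare the two groups directly in intact mice, with no keratinocyte PCR or marrow transplant.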